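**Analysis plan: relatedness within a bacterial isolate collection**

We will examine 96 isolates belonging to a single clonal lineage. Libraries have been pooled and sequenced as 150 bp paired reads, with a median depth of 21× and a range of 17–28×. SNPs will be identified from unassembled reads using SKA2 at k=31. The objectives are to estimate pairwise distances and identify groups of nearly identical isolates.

Shotgun reads sample a genome roughly at random, so each true k-mer is observed a variable number of times. Mean coverage is at most depth × (L−k+1)/L for read length L, and quality filtering reduces it again. At our depths, the default requirement of five observations, compounded across isolates, could exclude a majority of alignment SNPs and merge distinct groups.

The count threshold will therefore be derived from the data. We will run `ska cov` at k=31 across the depth range, including its lower end, and inspect the fitted error and coverage components. Where the histogram's trough lies below the suggested cutoff, we will prefer it for sensitivity. The selected value, anticipated to be 3, will be used as `--min-count` in `ska build`.

Totals from `ska nk` will be checked against genome size for dropout or excess. Since expected losses are known mainly from simulation, we will compare distances and missing sites across thresholds and apply no correction factor. Unstable groups will be resequenced more deeply. Results will state depth and threshold and acknowledge that approximately 10% of SNPs may remain undetected.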